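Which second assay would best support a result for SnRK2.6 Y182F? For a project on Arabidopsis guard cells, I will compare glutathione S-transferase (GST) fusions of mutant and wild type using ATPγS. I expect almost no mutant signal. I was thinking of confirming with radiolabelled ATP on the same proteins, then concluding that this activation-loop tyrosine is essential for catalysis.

Spend the effort on a second fusion. Changing the ATP chemistry just repeats each construct's answer. Y182F can lose nearly all activity with GST yet remain active with maltose-binding protein (MBP), whereas wild type is active with either. The reason is unknown and need not be the tag.

You want six sequence-verified proteins: wild type, Y182F and kinase-dead, each with GST and with MBP. Take early time points using equal molar amounts, run them on one gel, and do it again with new preparations. Within each tag, subtract the kinase-dead linear rate from the other two and divide mutant by wild type. Work out self-labelling and substrate labelling separately. Ratios that agree within preparation scatter can be reported together. A repeatable gap means the effect is construct-dependent, and cleaving the tags is the first thing to try, though altered folding can outlast cleavage.

Even a strong MBP signal would not make the residue dispensable. That requires rescue, and Y182F does not correct rapid water loss in null plants. Since failed rescue could reflect either catalysis or regulation, describe the mutant as impaired and leave out "essential for catalysis".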